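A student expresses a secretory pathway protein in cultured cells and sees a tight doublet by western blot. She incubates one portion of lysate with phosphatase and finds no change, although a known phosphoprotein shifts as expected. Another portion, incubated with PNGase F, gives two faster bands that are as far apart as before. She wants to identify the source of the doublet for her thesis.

The telling detail is that the protein carries N-glycans, and they were still attached when it met the phosphatase.

**1. Has she excluded phosphorylation?**

She has not. Glycans may conceal a shift, or glycans or folding may protect the phosphate. An active enzyme is compatible with either explanation. How often this happens is unknown, so she must test her own protein.

**2. Which experiment should come next?**

She should dephosphorylate the deglycosylated protein. She denatures one lysate, counters the SDS with nonionic detergent, and treats it with PNGase F and then phosphatase plus cofactors. Mock and single-enzyme aliquots receive identical handling and run beside it. All contain protease inhibitors and lack phosphatase inhibitors.

**3. How should she read the blot?**

She should compare the double digest with PNGase F alone. A gap that closes only with both enzymes suggests phosphorylation, provided that total signal is conserved and inactive phosphatase cannot close it. A gap that survives complete digestion strengthens the case for cleavage, O-glycosylation, or alternative initiation, although resistant phosphate could remain.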